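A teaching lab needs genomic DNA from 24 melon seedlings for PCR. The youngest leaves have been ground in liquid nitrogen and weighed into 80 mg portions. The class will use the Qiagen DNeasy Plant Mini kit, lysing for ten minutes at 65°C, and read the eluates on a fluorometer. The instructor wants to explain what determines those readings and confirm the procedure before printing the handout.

A fluorometer sees only DNA that leaves the tissue, binds the silica and is eluted. For tissue mass m and DNA content c per milligram:

Yield = m × c × fraction released × fraction recovered.

For equal portions of one powder, m and c cancel:

Heated yield / unheated yield = release ratio × recovery ratio.

Heating therefore loses DNA only when poorer recovery outweighs better release. Such losses occur with young eudicot crop leaves in the CTAB-based Norgen kit, possibly because heat dissolves polysaccharides that hinder binding. Room-temperature lysis is the better start there.

Melon is a eudicot crop, but DNeasy lyses with SDS. The limited evidence for that kit shows no gain from omitting heat, so there is no reason to expect the product of these ratios to fall below one.

Print the handout as planned. Lyse for ten minutes at 65°C and finish according to the manufacturer. Have students multiply concentration by eluate volume to obtain yield, then dilute each sample for PCR from its own reading.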